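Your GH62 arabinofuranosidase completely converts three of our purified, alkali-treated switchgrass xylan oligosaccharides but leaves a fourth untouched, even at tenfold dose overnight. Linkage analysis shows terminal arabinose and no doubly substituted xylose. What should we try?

I'd try a GH51 arabinofuranosidase next, or a GH54 if you have one. My best guess is that a neighbouring xylose also carries arabinose or glucuronic acid. Such crowding can block GH62 even at high dose, while GH51 still cleaves. This may not hold for every enzyme, so check both on standards with isolated and adjacent arabinoses.

Start with 1 mg/mL substrate and about 1 U/mL enzyme at pH 5 and 40 °C overnight. Include a digestible oligosaccharide as a control, and look for free arabinose. Cleavage by GH51 alone suggests crowding, but confirm the positions by tandem mass spectrometry.

Meanwhile, check three possibilities:

- The side chain may be extended. Look for 2-linked arabinofuranose in your linkage data, since grass xylans carry arabinose capped by xylose or another arabinose. An arabinose cap fits your result and may also yield to GH51. A xylose cap needs a xylosidase able to remove it first, and implies that your terminal arabinose is a separate residue.
- The blocking neighbour may be glucuronic acid. Ordinary linkage analysis misses uronic acids, but an intact mass will reveal one. If present, use GH51 before GH115 glucuronidase, since adjacent arabinose can block GH115 too.
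- The arabinose may be a pyranose, which requires an arabinopyranosidase. Recheck the terminal arabinose derivative's retention time and spectrum, which distinguish the ring forms.

Also spike a good substrate into the resistant sample with GH62. If that survives too, desalt the fraction to remove inhibitors. If nothing works, save about a milligram for two-dimensional NMR before buying more enzymes.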